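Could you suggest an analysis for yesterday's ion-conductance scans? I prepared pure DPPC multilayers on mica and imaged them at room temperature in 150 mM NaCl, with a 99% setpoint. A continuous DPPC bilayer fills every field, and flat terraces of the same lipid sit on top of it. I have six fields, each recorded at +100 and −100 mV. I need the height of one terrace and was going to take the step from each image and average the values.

Your plan is sound, so go ahead and average.

Ion-conductance heights become misleading when the two sides of a step differ in surface charge, as at an edge between lipid and bare mica. The pipette then stands off by different distances, and averaging opposite biases does not remove the error. In your fields, however, both the upper and lower surfaces are DPPC. The standoff is the same on each and cancels at either bias, so you need no charge correction.

1. Level each image using only the continuous lower bilayer.
2. Select flat areas on that bilayer and on the first terrace above it, leaving out edges and debris.
3. Fit the two peaks in the height histogram and take their separation.
4. Average the two readings for each field. They should agree within noise.
5. Report the mean and standard deviation across the six fields, along with the imaging conditions.

Describe the result as the step between stacked bilayers, which includes the thin water layer between them.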